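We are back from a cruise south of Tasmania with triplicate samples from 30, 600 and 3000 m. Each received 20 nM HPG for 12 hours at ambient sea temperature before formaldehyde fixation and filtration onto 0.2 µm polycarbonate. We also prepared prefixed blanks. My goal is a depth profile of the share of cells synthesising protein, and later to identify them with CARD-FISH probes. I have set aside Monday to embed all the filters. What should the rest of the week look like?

Change Monday's job to clicking, because agarose applied beforehand gives about twice the background and buries weak cells. Use Alexa Fluor 488 picolyl azide, since the standard reagent reveals only around half as many.

Give each uncoated wedge and blank 300 µl of freshly made copper click mix, at 5–10 µM dye, for 30 dark minutes at room temperature. Follow with three 20 ml ultrapure water washes and 10 minutes at 37 °C. Only then embed the CARD-FISH wedges in 0.1% low-melting agarose, permeabilise and hybridise. That full combination is unvalidated, so pilot it for cell and signal loss.

The membrane itself gives roughly triple the background of glass. Lay wedges face down on a thin film of 3% gelatine, dry, peel and verify recovery.

Fix the exposure near two seconds, avoiding saturation, and examine 800 or more DAPI cells per replicate. Require overlapping HPG signal above a cutoff passed by under 2% of blank cells. Your 3000 m percentage may still be low, so report it as a probable underestimate.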